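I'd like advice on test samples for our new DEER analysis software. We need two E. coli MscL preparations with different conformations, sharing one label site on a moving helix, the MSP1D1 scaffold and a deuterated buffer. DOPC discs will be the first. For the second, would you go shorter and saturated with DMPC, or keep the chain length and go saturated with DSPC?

Your benchmark needs a real structural difference, and you would be creating it by swapping lipids inside a very small frame. Expectations drawn from open bilayers are unreliable there. The frame dictates the area, and the lipids may have to spread or interlock to suit it.

Within MSP1D1, the natural choice of a shorter lipid to flatten the channel leaves MscL closed, just as DOPC does. Your software could correctly report no change, and you would blame it for being insensitive.

Choose DSPC. Although thicker in bulk, it shifts MscL toward flattened, expanded states in discs, for reasons still unproven. Use about 80 lipids per channel and scaffold, incubate for 40 minutes at room temperature, and remove detergent overnight at 4 °C. The product is heterogeneous, so don't model it as a single, fully open pore. Validate the pair with established software first, using reduced pump efficiency to limit multispin artifacts. Measured against the simulated closed distribution, DSPC should give lower overlap and a greater earth mover's distance than DOPC.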